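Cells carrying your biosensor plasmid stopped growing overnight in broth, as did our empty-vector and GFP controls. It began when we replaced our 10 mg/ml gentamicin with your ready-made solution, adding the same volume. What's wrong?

Most likely you are adding too much gentamicin. Ready-made solutions are often 50 mg/ml, so the same volume would give five times your usual dose, which can overwhelm even resistant cells. With both controls failing too, the biosensor itself is unlikely to be responsible.

Check the concentration on the label first. If it is 50 mg/ml, remake the broth with one fifth of the volume. For example, a final 10 µg/ml needs 20 µl per 100 ml instead of 100 µl. Alternatively, mix 1 ml of stock with 4 ml of sterile water and keep your old recipe, which is easier to pipette for small cultures. Replace any plates poured at the higher dose, and restart from glycerol stocks or a healthy colony rather than the stalled cultures.

If the label says 10 mg/ml, consider these causes in order:

1. Your old stock may have been weaker than you thought. Gentamicin sulfate powder is only about 60 to 70% active antibiotic by weight, whereas solutions are often labeled by active content. If you never corrected for potency, try two thirds of the volume.
2. The broth may have changed at the same time. Lower salt or higher pH makes gentamicin more potent, so check the recipe and make a fresh batch.

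You can separate these in one night. Inoculate the empty-vector strain into broth containing no antibiotic and one fifth, two thirds and all of your usual volume of the new solution. Run plasmid-free cells alongside, and include the old stock if any remains.

Growth only at the lower doses confirms an overdose, and you should use a dose that lets the carrier grow well while fully inhibiting the plasmid-free cells. No growth even without antibiotic points to the broth, inoculum or incubator. If the carrier grows only without antibiotic, it may have lost the plasmid, so retransform and select at the corrected dose.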